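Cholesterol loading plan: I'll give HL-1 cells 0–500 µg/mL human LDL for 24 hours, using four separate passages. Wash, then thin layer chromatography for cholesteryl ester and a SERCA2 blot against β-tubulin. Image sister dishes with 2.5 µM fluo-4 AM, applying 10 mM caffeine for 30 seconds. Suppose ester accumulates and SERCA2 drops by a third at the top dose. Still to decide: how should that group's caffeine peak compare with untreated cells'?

Caffeine at 10 mM opens ryanodine receptors and empties the sarcoplasmic reticulum, so the fluo-4 peak reports how much calcium was stored. SERCA2 fills that store against leak, competing with sodium-calcium exchange for cytosolic calcium. With a third less pump, the store should settle at a lower level.

Could slower reuptake instead make the peak taller? That would require SERCA2 to be limiting the peak in untreated cells. With rapid caffeine application, release takes roughly a second, and anything pumped back escapes through the open channels. Net reuptake is therefore minimal in both groups, and this won't reverse the comparison.

I expect a smaller caffeine peak at 500 µg/mL than in untreated cells. The drop need not be a full third, since store content also depends on leak and regulation of the remaining pumps. I'll compare background-subtracted ΔF/F0 under matched dye loading and caffeine delivery, averaging cells within each passage for n = 4. A lower peak would indicate a smaller releasable store, consistent with the SERCA2 loss.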